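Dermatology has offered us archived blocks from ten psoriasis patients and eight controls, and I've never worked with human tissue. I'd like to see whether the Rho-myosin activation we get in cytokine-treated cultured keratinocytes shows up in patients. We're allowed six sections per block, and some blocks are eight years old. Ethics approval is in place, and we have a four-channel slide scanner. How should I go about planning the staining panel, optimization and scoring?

I'd run one small multiplex panel, optimized on spare tissue before cutting the study blocks. The main risk is that phospho-epitopes are lost with slow fixation, so ask about handling and match groups for block age and body site. Eight-year-old blocks are usually usable, but stain within a week or two of cutting.

Plan for a change in either direction. Psoriasis-like cytokines can raise phospho-MLC in monolayers yet lower it in stratified epidermis, possibly by weakening junctions and differentiation. Lesions may therefore show fainter, broken cell outlines, though this isn't firmly established in patients.

Use DAPI, rabbit anti-phospho-MLC2 (Thr18/Ser19, which outlines spinous and granular cells) in far red, mouse anti-E-cadherin for outlines, and total MLC2 if you can validate a compatible antibody. Otherwise, use myosin IIA. Put the strongest marker in green, where autofluorescence is worst.

Optimize on surplus psoriatic and normal skin, plus paraffin-embedded pellets of your keratinocytes treated with calyculin A or Y-27632. Compare citrate pH 6 with Tris-EDTA pH 9 for 20 minutes at about 95°C, and try the primary at 1:50, 1:100 and 1:200 overnight at 4°C in TBS with BSA. Lambda phosphatase should abolish the signal. If staining is weak in normal skin, use tyramide amplification.

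I'd allocate the six sections, cut at 4 µm, like this:

- Use one for H&E, reviewed with a dermatopathologist.
- Use two for the main panel in independent runs, each containing both groups.
- Use one for phospho-MYPT1 (Thr853), if it validates, since phospho-MLC alone doesn't implicate ROCK.
- Use one as a no-primary control.
- Keep one in reserve, uncut if possible. If no repeat is needed, stain it for phospho-Ser19, which is mainly basal and cytoplasmic.

Scan with fixed, unsaturated exposures and score blind in QuPath. Measure basal and suprabasal layers separately, because psoriatic thickening distorts whole-epidermis averages, and exclude stratum corneum and neutrophil collections. Choose one primary endpoint beforehand, such as continuity of suprabasal junctional phospho-MLC, since pattern is more trustworthy than intensity in archived blocks. Keep intensity relative to total myosin as a secondary measure. Compare one value per patient with a two-sided Mann-Whitney test, remembering that ten versus eight will only reliably detect large effects.

Vascular smooth muscle is a handy internal positive control. If it's blank, treat negative epidermis in that block as uninterpretable, and set that exclusion rule before unblinding.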